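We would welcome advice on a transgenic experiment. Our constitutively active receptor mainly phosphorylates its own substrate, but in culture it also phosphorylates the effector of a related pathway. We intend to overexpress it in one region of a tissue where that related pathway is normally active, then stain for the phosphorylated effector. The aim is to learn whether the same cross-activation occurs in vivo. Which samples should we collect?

Collect samples that can reveal a decrease as well as an increase. The fly receptor Baboon, when activated, elevates phospho-Mad in cultures given extra Mad but extinguishes the native wing pouch gradient, presumably by occupying a partner that both pathways need. If yours acts that way, scoring only increases would hide the inhibition and could wrongly rule out cross-activation.

1. Process driver-only and receptor-expressing tissue together, with knockdown of the related pathway's receptor as a benchmark for loss.
2. Choose sites where the effector is normally highly phosphorylated. Divide the signal inside the expression region by that in comparable tissue outside. If this falls below the driver-only value, report inhibition.
3. Deplete your receptor's preferred substrate, both with and without the transgene. For Baboon, this uncovers strong phosphorylation of the other effector.
4. Repeat the combination while knocking down the related receptor, to see whether any new signal relies on it.

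Begin with the inside-to-outside comparison, and report that your receptor can generate the signal in tissue if a transgene-dependent gain survives step 4.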